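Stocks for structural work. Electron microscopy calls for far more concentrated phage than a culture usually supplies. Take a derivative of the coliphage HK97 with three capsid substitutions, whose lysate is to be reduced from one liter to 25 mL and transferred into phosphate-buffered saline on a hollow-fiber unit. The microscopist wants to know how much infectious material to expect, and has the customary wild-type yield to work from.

That yield could mislead. In phage T4, mutants missing both head proteins gp24 and Hoc lose more infectivity during this treatment than other tested variants. Should altered HK97 behave similarly, the stock will fall short.

First divide small samples of variant and wild type among four time-matched treatments: no handling, hundredfold dilution in buffer, hollow fiber, and size exclusion. Count plaques, then divide output titer × volume by input titer × volume. The first two treatments expose losses from waiting or buffer alone. Scale up whichever process recovers well at a usable concentration.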